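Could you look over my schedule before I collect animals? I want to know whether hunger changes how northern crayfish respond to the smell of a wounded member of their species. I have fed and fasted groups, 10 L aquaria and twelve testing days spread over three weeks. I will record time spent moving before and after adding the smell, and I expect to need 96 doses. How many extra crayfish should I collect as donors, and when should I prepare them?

Collect three, including both sexes, and prepare them together. Their wound rinse should remain active in the freezer for about a month. Killing one every morning would take twelve animals and tie each day's responses to a different donor.

Chill them for ten minutes and kill them by splitting along the midline, without anesthetic. Cut across both claw palms and three abdominal joints, then flush both faces of each cut with 10 mL of water apiece. Filter and combine the 300 mL, and freeze it straight away at −20°C as fifteen 20 mL portions, three of them spares.

On each testing day, thaw one and make it up to 200 mL. Release 20 mL within 5 cm of each subject, and discard whatever remains after 3.5 hours.

Frozen cue has not worked for every lab, so schedule water controls across all three weeks. Add food odor before both five-minute observations, require 30 seconds of baseline movement, and calculate (after − before)/before. A working batch gives more negative scores than water.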